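Dear student,

Seeing mice lose weight after receiving washed human natural killer cells, you might acquit the culture's stimulants, since they were rinsed away. But the cells probably stay activated. Resting them without cytokines for a few days can prevent the harm.

Rat insulin-producing cells are also marked by their past. After a week without serum, they can stop dividing in response to glucocorticoids, for reasons unknown. In both cases, the preceding days of culture shape how the cells behave in the test.

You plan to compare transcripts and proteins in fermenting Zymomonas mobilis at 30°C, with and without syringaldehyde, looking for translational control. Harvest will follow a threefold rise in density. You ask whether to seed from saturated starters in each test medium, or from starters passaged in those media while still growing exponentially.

Your cells, too, would be tested while their previous state lingers. The starter is their conditioning period, and long-lived protein is what they retain, though removing it takes growth rather than rest. In fermenting E. coli, untreated overnights accumulate acetaldehyde and can induce detoxification genes more than treated ones do, probably masking later induction. Zymomonas also makes acetaldehyde, so I suspect, without knowing, that you could mistake this for translational control.

A raised transcript with unchanged protein might simply mean that your control arrived already stocked. Matched media and an absence of classic stationary-phase genes wouldn't exclude that. Use the passaged starters, allowing about eight doublings. To test my suspicion, measure the target proteins in both kinds of starter from each medium, looking for an excess in the saturated control.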